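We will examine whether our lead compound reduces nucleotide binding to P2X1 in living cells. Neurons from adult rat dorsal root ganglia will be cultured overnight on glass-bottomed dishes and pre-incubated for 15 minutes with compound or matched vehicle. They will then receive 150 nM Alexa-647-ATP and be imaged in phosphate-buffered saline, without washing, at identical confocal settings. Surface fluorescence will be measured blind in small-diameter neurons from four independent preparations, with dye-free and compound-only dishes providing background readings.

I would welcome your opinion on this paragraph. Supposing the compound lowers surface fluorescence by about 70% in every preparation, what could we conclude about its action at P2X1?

I start with what the label will bind on these cells. Alexa-647-ATP reports nucleotide-binding sites, and nothing about it singles out P2X1. In small-diameter adult rat dorsal root ganglion neurons, the dominant P2X subunit is P2X3, with some P2X2/3 and little evidence of much functional P2X1. Desensitised P2X3 holds agonist tightly, so 150 nM would not exclude it, and ectonucleotidases and nonspecific surface binding may add signal. For a P2X1-selective action to remove 70% of the fluorescence, P2X1 would have to supply at least 70% of it. That seems very unlikely here.

Next I ask what else the probe does. As an ATP analogue, it can activate and desensitise receptors and promote their internalisation, while surface enzymes can hydrolyse it. Less fluorescence could therefore mean fewer surface receptors as well as lower occupancy. Brief imaging should limit this, although the compound has its own 15 minutes to act.

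Then I consider the optics and handling. Unwashed probe adds background that neither blank measures, but this would tend to shrink the percentage reduction. The compound-only dish would miss quenching, though a 70% loss is unlikely at ordinary drug concentrations and is easily checked in cell-free solution. The glass, saline and vehicle are shared, so I doubt they create the difference.

I would conclude that the compound reduces ATP-analogue labelling of these neurons, most plausibly at P2X3-containing receptors, and that this establishes nothing about P2X1. To answer that question, I would repeat the assay in P2X1-transfected cells, such as 1321N1, alongside untransfected and P2X3-transfected controls, defining specific binding with excess unlabelled ATP and checking surface receptor levels. In the neurons, loss of labelling with the P2X3 antagonist A-317491 would support the off-target reading.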